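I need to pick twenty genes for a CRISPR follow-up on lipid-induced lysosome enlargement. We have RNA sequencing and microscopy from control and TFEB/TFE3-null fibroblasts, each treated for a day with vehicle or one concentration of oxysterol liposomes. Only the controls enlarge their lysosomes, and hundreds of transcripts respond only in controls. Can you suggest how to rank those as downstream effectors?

Hold the ranking until you know how much oxysterol entered each line. Null fibroblasts can internalize less even in rich medium. If yours do, almost any lipid-responsive gene will look factor-dependent, and your screen will chase the wrong candidates. Not every lab finds this defect, so establish its size yourself.

1. Measure the oxysterol by mass spectrometry in washed cells across doses and times, including early points and higher doses for the nulls. Define load as treated minus vehicle content, each per milligram of protein. Check lysosomal delivery by imaging.
2. Pick several dose pairs that equalize load at one duration, excluding doses with toxic vehicle effects. Keep the original dose too.
3. Repeat the expression and size measurements, assaying load in sister wells.
4. Within the common range, fit expression = genotype + load + genotype × load. Prioritize genes whose induction remains weaker in nulls at equal load. Demote those that follow one curve.
5. Confirm that the factors enter the nucleus and induce known targets in controls.

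If the loads never meet, try another delivery route before ordering guides.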